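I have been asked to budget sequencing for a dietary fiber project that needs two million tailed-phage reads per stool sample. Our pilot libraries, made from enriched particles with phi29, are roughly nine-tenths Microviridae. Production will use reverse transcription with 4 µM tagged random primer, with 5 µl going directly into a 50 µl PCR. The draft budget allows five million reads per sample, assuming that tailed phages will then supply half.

The budget depends on Microviridae receding once phi29 is gone, and I cannot count on that. This protocol is sequence-independent single-primer amplification (SISPA), which recovers single-stranded DNA from enriched stool even without a second-strand step.

First, I trace the primer. Its maximum concentration in PCR is 4 µM × 5 µl / 50 µl = 0.4 µM, enough to work. Reverse transcriptase can copy exposed single-stranded DNA while duplex genomes stay closed, and leftover primer could add the second tag. That explanation is untested, but it means that adding a cleanup might change my forecast.

Second, I plan for a similar or somewhat higher Microviridae share. Required depth is the target count divided by the target fraction. At 90% Microviridae, I need at least 20 million reads, and at 95%, at least 40 million. Both are minimums because the remainder includes other material. The draft could be short fourfold to eightfold, or worse.

Third, I ask whether switching serves our goal. SISPA may yield more viral reads, whereas phi29 may give longer contigs, more complete genomes, and less ribosomal contamination.

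Fourth, I will run several extracts both ways before ordering, since evidence is thin and laboratories report mixed outcomes. I will compare within donors because people generally differ more than enriched workflows do. I will map to our assemblies plus a gut virus catalog, including RNA references, and summarize by family and genome type. Repeating that without Microviridae and Caudoviricetes will expose smaller differences.

Finally, matching profiles could reflect a shared bias. Any claim about true abundance will need quantitative PCR on unamplified extract or known single- and double-stranded spike-ins.

I will request a provisional quote for 40 million reads per sample and set the final depth from the tailed-phage fractions in the paired pilot.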